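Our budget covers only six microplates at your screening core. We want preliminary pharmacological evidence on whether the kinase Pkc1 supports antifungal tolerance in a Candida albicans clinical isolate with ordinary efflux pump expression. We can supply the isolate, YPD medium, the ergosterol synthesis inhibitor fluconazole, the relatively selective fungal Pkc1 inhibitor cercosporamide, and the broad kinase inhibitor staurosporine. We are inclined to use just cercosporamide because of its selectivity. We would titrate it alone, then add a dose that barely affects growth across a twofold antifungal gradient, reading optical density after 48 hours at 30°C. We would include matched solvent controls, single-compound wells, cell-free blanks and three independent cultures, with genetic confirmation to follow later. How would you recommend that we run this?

Cercosporamide is the natural first choice, but its preference for Pkc1 does not exclude effects on other kinases. A dose that barely affects growth alone could partly inhibit another target that becomes important under fluconazole stress. Ergosterol depletion can also make membranes more permeable, raising the internal dose in precisely the wells we care about. A minor side activity could then look like Pkc1-dependent tolerance, and single-compound wells would not expose it.

Staurosporine would be harder to interpret alone, but it is chemically unrelated and also inhibits Pkc1. If both compounds reduce tolerance, an alternative explanation needs either a shared second target or two separate effects. That remains possible, especially as both occupy ATP sites, but it is less likely than one compound misleading us. Disagreement would be a useful warning before the genetics.

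Competition for efflux pumps could raise internal fluconazole, although ordinary pump expression gives us no special reason to expect this to dominate. Simple added toxicity is covered by comparison with each inhibitor alone. The 48-hour reading suits tolerance, which appears as residual growth above the inhibitory fluconazole concentration, so none of these calls for a change.

Assuming 96-well plates, space is no obstacle. One plate can titrate both inhibitors against three cultures in six rows, leaving two rows for controls. Three more, one per culture, can each hold duplicate fluconazole gradients with solvent, cercosporamide or staurosporine, including a fluconazole-free column. That again takes six rows, leaving room for blanks and two whole plates in reserve.

We should use both inhibitors in separate, parallel arms, each at a dose that barely affects growth, with the other conditions as proposed. Cercosporamide alone carries a moderate risk of crediting Pkc1 with another target's effect, and we can reduce that within budget. If both suppress residual growth, we will have reasonably persuasive preliminary evidence to take into genetic confirmation.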